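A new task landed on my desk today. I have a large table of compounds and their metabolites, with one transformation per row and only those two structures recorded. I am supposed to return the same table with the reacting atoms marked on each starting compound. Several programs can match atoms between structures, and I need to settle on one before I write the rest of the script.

I cannot just pick the handiest one, because these rows are unbalanced. With nothing supplying the added atoms, RXNMapper may recruit existing ones and report bonds changing that never did. That seems to be why its partly right labels are about three times as common as with maximum common substructure alignment. I will use the substructure approach, knowing that LocalMapper would do about as well. Support for this ordering is limited, so I will mark random rows myself, distinguish exact, partial and neighbour-only agreement, and trace where atoms went in the partial cases.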